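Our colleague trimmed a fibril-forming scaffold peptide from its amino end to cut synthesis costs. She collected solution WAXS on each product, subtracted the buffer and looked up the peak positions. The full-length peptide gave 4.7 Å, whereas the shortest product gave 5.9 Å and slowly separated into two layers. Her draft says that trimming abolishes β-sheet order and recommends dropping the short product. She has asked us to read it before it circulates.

This draft risks discarding a perfectly good β-sheet peptide. Her data establish only that the packing changed. Whether a reflection appears depends on the entire lattice, so strands may keep their usual separation while the 4.7 Å peak vanishes. The 5.9 Å spacing could come from sheets stacked on one another, and being under 8–12 Å does not disqualify it. The layering is also compatible with bundled fibrils.

The most useful addition is an amide I spectrum. She should remove trifluoroacetate, work in D₂O and reproduce the concentration, acidity, counterion and age of the scattering sample, because assemblies can rearrange over days. An intense, narrow band near 1620 cm⁻¹ would support β-sheets. Cryo-electron microscopy and small-angle scattering should then establish whether fibrils are present.

Meanwhile, her sentence should read, "The pattern indicates different packing, possibly reflecting sheet stacking, and does not exclude β-sheets." This behavior is known from few peptide families, and confirming stacking would take aligned-sample diffraction. If the infrared band is missing too, she should explore other conformations.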